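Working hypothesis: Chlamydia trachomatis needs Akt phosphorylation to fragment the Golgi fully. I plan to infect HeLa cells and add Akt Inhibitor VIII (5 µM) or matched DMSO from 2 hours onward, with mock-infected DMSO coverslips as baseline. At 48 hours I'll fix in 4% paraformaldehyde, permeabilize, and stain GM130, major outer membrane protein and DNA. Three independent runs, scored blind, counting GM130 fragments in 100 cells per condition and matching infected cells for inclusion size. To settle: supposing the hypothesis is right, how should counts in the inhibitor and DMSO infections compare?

If I imagine this giving a wrong answer despite good-looking controls, I first look at the condition I haven't included, which is uninfected cells with inhibitor. The DMSO mock cannot show whether the drug changes the Golgi by itself. Dispersal could mask protection, and compaction could mimic it. How large would that need to be? Infection turns a ribbon of a few connected pieces into many ministacks around the inclusion, so the drug would have to rival a substantial part of that change. An already compact ribbon leaves little room for counts to fall, and I have no good reason to expect gross dispersal from Akt inhibition at 5 µM. Dying and mitotic cells do fragment their Golgi, but I can recognize and exclude them by their DNA. I think this explanation is unlikely, although a drug-treated mock coverslip is a cheap addition.

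The next candidate is slower bacterial growth. Akt supports lipid delivery to the inclusion, so 46 hours of inhibition could plausibly give smaller inclusions, which would disturb the Golgi less. That effect could be large enough to mislead, but matching for inclusion size largely deals with it, provided the size distributions overlap.

Finally, none of my stains shows that Akt stayed inhibited, and a loss of drug activity would give a false negative. However, this dose normally suppresses Akt phosphorylation well in cultured cells, so complete escape seems unlikely. A parallel phospho-Akt blot would mainly matter if I saw no difference.

If the hypothesis is right, I expect fewer GM130 fragments per cell with the inhibitor than with DMSO at matched inclusion size, and a more continuous Golgi. Counts will probably remain above the mock baseline, because needing Akt for full fragmentation allows some fragmentation without it. The planned comparison should show that difference.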